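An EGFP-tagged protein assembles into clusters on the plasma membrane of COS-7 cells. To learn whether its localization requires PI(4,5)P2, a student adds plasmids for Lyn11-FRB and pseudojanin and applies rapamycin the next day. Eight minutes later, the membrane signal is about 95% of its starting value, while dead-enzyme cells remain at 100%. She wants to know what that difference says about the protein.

Consider how the number could arise. Imagine that the membrane normally holds 60 units of releasable protein and 19 units locked in clusters. Ignoring cytosolic light, depletion would leave 19/79, about a quarter.

Now imagine that the Lyn11-FRB anchor keeps 59 releasable units off the membrane overnight. Filming starts at 20 and ends at 19, giving 95%. Dead-enzyme cells start and finish at 20, giving 100%. An undisturbed, largely resistant protein would yield identical percentages. These pools are hypothetical, and anchor interference has not been proven to cause such negatives.

The explanations differ in their starting amounts, which division discarded. She should therefore compare unnormalized L = 100 × M/(M + C), from mean membrane and cytosolic intensities, in equally expressing cells with and without anchor, taking free EGFP as the floor.

Clusters might also need the lipid only while forming. She should therefore co-express constitutively active 5-phosphatase IV for roughly 14 hours without anchor, checking depletion in separate wells. Lower L than with inactive enzyme or protein alone supports a lipid requirement, possibly an indirect one.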